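In the neocortex of a G42 mouse, the fluorescent neurons fire rapid, narrow spikes, so physiologists use the glow to find fast-spiking cells. Move to piriform cortex, which handles smell, and the glowing cells are a different, slower population. Trust the label there and you overestimate their firing rate.

Likewise, the gene nanos marks germ cells in flatworms. Near a hatchling's future ovaries, though, many cells express it without a second germ cell marker, and are probably ordinary body cells. Counting them inflates the total. In both cases, a label proved in one setting takes in strangers in another.

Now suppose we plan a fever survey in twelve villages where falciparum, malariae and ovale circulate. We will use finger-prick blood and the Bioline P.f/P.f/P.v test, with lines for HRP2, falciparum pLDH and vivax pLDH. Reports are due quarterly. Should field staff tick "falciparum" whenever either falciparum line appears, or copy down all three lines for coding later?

The falciparum pLDH line is our glowing neuron. It distinguishes falciparum from vivax, but these villages are our piriform cortex, with other inhabitants. HRP2 supplies the flatworm's second marker. So we should suspect that the tick box will overcount.

Analogy can't tell us how badly. As it happens, that pLDH line alone appears to be the usual result for malariae and, on thinner evidence, ovale. Not every laboratory agrees, so we must check our own population.

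Copy down all three lines. Unlike the flatworm counter, we cannot just set single positives aside: they have malaria, and some have falciparum. Code them "malaria positive, species unresolved", outside even the provisional falciparum total. Take a dried blood spot, treat promptly to cover possible falciparum, and let four-species PCR supply the name.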